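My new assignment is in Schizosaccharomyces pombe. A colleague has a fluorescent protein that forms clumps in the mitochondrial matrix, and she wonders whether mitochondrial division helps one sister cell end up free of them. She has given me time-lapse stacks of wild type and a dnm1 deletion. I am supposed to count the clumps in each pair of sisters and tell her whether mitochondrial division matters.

Before counting, I need to look at shape. In budding yeast, losing Dnm1 lets fusion build nets that concentrate aggregates. If that happens here, one sister could stay clean because of a net, and I would wrongly dismiss fission. Correcting for mitochondrial volume would assume evenly spread clumps.

So I want a tubular strain without fission. I will delete fzo1 in her dnm1 mutant, in that order to protect mitochondrial DNA. Separately, I will try removing the Mgm1 counterpart, msp1, from the same mutant to probe leftover clustering through the matrix. Her single deletion becomes the shape control.

This logic comes from one protein in another yeast, so I must check viability, tubular shape and absent fission, imaging every ten seconds. Then I will induce several clumps, starting with 90 minutes, track their number and spread for at least 90 more, and score 150–300 divisions per strain at matched starting counts.

Slower gathering and fewer clean sisters would implicate remodeling. I could not credit fission alone, since fusion is gone and cristae may change.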